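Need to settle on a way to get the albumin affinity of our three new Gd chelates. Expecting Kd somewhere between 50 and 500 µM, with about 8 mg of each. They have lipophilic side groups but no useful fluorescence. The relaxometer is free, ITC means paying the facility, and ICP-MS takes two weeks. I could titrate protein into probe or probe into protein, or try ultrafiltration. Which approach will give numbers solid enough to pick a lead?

Use the relaxometer and titrate albumin into a fixed, low concentration of probe. Keeping protein mostly in excess favours the strongest site, gives you both Kd and bound relaxivity, and should take only 1 to 2 mg of each compound.

1. Make 0.1 mM probe in PBS or HEPES saline at pH 7.4, or 0.05 mM for a tight binder. Use one lot of fatty-acid-free human albumin and check its concentration at 280 nm.
2. Prepare about 12 points from zero to 2 mM albumin, concentrating them between 0.025 and 1 mM. Mixing probe in buffer with the same concentration of probe in albumin keeps Gd constant.
3. Measure T1 at 37 °C after ten minutes' equilibration, ideally at 20 MHz, where binding gives a large change. Subtract the rate of a matching albumin blank at every point, since the protein relaxes water too.
4. Fit Kd and bound r1 with the quadratic binding equation, assuming one site, because free and total albumin will differ appreciably. Repeat with independent preparations, ideally three.

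That should separate compounds differing about twofold in Kd. The weak end will be least certain, since a 500 µM binder reaches only about 80% saturation and concentrated albumin is viscous. Send stock aliquots for ICP-MS now and refit when the results arrive.

If two are close, or one shows little enhancement, use ultrafiltration through a 30 kDa membrane. Collect only 10 to 20% of the volume and include a protein-free control for sticking. You can read free probe from the filtrate's T1 against standards, avoiding the ICP wait. Titrating probe into protein is mainly useful later for counting sites, and I'd skip ITC because binding this weak needs high concentrations and often fits ambiguously.

Before choosing, compare all three at 0.1 mM in 4.5% albumin or plasma, at your imaging field if possible. The tightest binder isn't always the brightest, and that measurement makes the best tiebreaker.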